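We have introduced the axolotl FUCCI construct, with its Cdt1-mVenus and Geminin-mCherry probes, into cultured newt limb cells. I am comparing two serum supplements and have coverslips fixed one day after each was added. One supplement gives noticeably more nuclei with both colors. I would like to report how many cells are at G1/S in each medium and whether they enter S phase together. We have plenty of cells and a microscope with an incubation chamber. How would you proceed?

Those nuclei may belong to two different stages. In axolotl cells, this construct is double-positive at G1/S and once more at G2/M, continuing through mitosis. A supplement that delays division could therefore resemble one that promotes S phase entry. Reports from other labs are mixed, and newt cells may behave differently, so begin by checking.

1. Film individual cells through a complete cycle. Record the color order, and watch for mVenus returning before division. If the colors overlap only at G1/S, ordinary scoring will do. If they overlap twice, describe your current counts as "G1/S or G2/M" and continue.
2. Give fresh cultures EdU continuously until fixation. The exposure must outlast G2 plus M but end before labeled daughters reach G1/S. This is the critical choice, because the usual short pulse labels neither cells awaiting replication nor cells that have completed it. Try several durations, since the roughly 9 hours that G2 plus M takes in axolotl spinal cord may not apply.
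3. Stain DNA and tally condensed mitoses first. Among the rest, mVenus alone means G0/G1, and mCherry alone means S/G2. Leave nonfluorescent nuclei unassigned, and look into silencing or signal loss if there are many.
4. In each medium, choose an exposure that labels mitoses and most mCherry-only nuclei while leaving mVenus-only nuclei essentially clear. Go longer if mitoses are negative and shorter if many mVenus-only nuclei are positive.
5. Assign double-positives without EdU to G1/S and those with EdU to G2/M. The G1/S fraction is the double-positive fraction times its EdU-negative share, measured separately for each supplement.
6. Repeat at several times after adding serum, because one snapshot establishes neither synchrony nor proliferation rate. Coordinated entry should produce a temporary G1/S peak as G0/G1 declines, followed by increases in S/G2 and mitosis.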